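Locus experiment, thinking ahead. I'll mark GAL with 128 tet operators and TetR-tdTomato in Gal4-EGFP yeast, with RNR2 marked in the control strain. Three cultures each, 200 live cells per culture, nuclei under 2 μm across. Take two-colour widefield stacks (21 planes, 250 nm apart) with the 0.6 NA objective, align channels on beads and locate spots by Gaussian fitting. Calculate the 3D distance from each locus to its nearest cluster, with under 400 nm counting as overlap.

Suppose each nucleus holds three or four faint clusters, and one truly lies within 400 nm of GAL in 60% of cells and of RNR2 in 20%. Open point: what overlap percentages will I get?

I need to compare what this objective resolves with the size of the nucleus. At 0.6 NA, green emission gives a lateral resolution of about 0.5 μm and an axial spot length of roughly 2.5 to 3 μm. Each spot is therefore longer than the whole nucleus. Stepping by 250 nm samples that blur finely without sharpening it, and beads only correct channel offsets.

Could Gaussian fitting rescue the distances? It can locate a bright, isolated spot well below the resolution limit, so the operator array may be usable. The clusters, however, are faint, sit on nuclear background, and deliver roughly a fifth of the light that a 1.4 NA lens would collect. Axial errors would need to stay near 100 nm, whereas several hundred seems likelier. A pair truly separated by 250 nm laterally fails my cutoff once the measured axial gap exceeds about 310 nm, so I would lose many real overlaps.

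Merging makes this worse. With three or four clusters in a disc under 2 μm wide and almost no separation by depth, some will fuse into a spot at an intermediate position, and others will vanish into the background. These errors create a few false overlaps, but GAL has far more true ones to lose.

I should not expect to recover 60% and 20%. GAL will probably read much lower, as a rough guess 20 to 35%, with RNR2 around 10 to 20%, so the enrichment will shrink and could disappear. Exact values depend on photon counts and the detection threshold. I should switch to an oil objective of about 1.4 NA and measure the distance error on a locus labelled in both colours at similar brightness. Using 2D distances with the present lens would add chance overlaps and leave the merging unsolved.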